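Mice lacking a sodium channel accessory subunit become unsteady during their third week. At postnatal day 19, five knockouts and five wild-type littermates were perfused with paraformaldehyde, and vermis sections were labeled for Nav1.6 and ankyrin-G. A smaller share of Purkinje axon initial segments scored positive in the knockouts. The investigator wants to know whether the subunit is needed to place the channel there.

A positive score arises when a segment contains Nav1.6 and the stain reveals it. Call the true positive fraction p and the detection probability d. Ignoring false positives, the observed fraction is p × d, so:

Observed knockout/control ratio = true ratio × detection ratio.

Paraformaldehyde probably masks epitopes, and weak antibodies give little signal. Either can lower d unequally between genotypes, even with identical processing. The detection ratio therefore need not cancel, and these counts establish neither absence nor reduced levels.

The remedy is to push d toward one. Fix new littermates with glyoxal and use a better antibody, piloted until nearly all wild-type segments are positive. The knockout deficit may disappear entirely. Glyoxal's separate contribution is unknown, but you can test it by varying only the fixative.

The denominator must also contain only Purkinje segments, which ankyrin-G makes difficult by labeling so much of the granule layer. Use the surrounding Kv1.2-positive pinceau, provided both genotypes have it. For each mouse, this gives 100 × Nav1.6-positive segments / Kv1.2-identified segments.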